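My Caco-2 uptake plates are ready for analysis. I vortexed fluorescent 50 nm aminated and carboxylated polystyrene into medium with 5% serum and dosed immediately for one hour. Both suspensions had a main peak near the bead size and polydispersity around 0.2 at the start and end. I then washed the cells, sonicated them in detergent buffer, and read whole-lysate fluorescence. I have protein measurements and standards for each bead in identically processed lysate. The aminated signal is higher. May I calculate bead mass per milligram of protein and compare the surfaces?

Yes, the ordinary calculation is appropriate. Sonication can confound this kind of comparison when it is used to disperse aminated beads in serum-containing medium before dosing. It may aggregate them while sparing carboxylated beads, so that cells receive different particle sizes as well as different surfaces. In your experiment, it came after exposure and washing, and could not have changed what the cells received. Your dosing suspensions were vortexed and stayed comparably dispersed throughout the hour.

1. Subtract the fluorescence of bead-free lysate from the samples and standards.
2. Convert each reading to bead mass using the curve for that bead type, since the two may differ in brightness. Stay within the linear range.
3. Divide by the protein mass from the same well.
4. Compare the surfaces across independent experiments, showing the variation between them.

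Describe the result as cell-associated bead mass, because a lysate includes beads stuck to the outside of cells as well as those taken in. You do not need to change the preparation or repeat the exposure.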